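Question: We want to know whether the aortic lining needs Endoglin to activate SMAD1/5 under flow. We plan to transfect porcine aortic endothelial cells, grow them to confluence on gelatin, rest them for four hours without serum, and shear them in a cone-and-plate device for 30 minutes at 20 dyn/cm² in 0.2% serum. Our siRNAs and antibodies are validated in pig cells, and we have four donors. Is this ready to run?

Best answer: People will ask whether your reagents work in pig, but your validation covers that.

My hesitation is that you're testing whether a component is necessary in surroundings much poorer than those you want to describe. Anything that improves capture of a resource counts for most when that resource is running out, so deprivation can turn an accessory into an apparent necessity.

An aorta is bathed in BMP9 and BMP10, which Endoglin helps capture. Your medium offers only about 1–30 pg/mL BMP9, below the roughly 50 that half-activates the receptor ALK1. You could get a convincing loss of signal in all four donors and wrongly attribute that dependence to the artery.

In human umbilical vein cells, knockdown blunts the 30-minute response in 0.2% serum, probably for this reason, and has no detectable effect in 20%. After 24 hours in 20%, it actually raises pSMAD1/5. For pig aortic cells this is only a suspicion, so build in the check.

Make unstarved cells in 20% serum your main arm, with static controls in the same medium. Harvest separate dishes at 30 minutes and 24 hours, and see whether extra BMP9 still raises the signal with your serum lot. Keep your present protocol as a comparison, adding BMP9 back to some dishes, which should shrink any deficit caused by its shortage. Claim a physiological requirement only if knockdown also lowers the response in the rich medium.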